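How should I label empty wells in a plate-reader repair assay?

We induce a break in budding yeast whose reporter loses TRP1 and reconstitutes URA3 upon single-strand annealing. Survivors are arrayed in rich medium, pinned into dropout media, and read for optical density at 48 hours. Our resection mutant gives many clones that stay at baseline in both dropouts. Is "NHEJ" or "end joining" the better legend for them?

Use "unassigned" for now. Optical density reports growth, and a clone with restored URA3 might lag or express it poorly, so either legend could hide successful annealing. Return to the rich-medium array and sequence the junction in 10–20 such clones per strain, with parental and Ura+ controls. Multiply the double-negative count by the fraction carrying the annealed product, and add that to your Trp− Ura+ count. Reserve "end joining" for junctions that show it. To see whether annealing is simply late, follow product and cutting by qPCR over time.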